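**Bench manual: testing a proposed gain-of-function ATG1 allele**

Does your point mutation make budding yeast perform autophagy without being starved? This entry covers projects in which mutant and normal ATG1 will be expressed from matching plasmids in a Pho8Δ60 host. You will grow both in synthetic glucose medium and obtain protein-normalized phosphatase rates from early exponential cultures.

Constitutive autophagy can barely register in dividing cells. For plasmid-borne Atg13-44A, hydroxyurea (HU) produces a strong signal with wild type unchanged. For ATG1 alleles, that remains something to test.

1. Split both strains three ways at OD600 0.3, so treatments start alike.
2. Leave one portion alone for reference, and remove nitrogen from another to verify the assay.
3. Give the third 200 mM HU, which probably limits enzyme dilution by growth.
4. Assay at four hours. HU might itself stimulate the mutant, so do not infer untreated flux.
5. Pursue the allele if it alone rises in HU.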